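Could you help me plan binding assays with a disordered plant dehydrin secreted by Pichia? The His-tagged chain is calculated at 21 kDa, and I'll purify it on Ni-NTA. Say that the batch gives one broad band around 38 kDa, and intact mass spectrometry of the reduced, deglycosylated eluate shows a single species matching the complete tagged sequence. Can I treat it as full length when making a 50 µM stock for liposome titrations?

Yes, you can. A high band is a concern when gel position and nickel capture are the only grounds for calling a yeast-secreted disordered protein intact. Sugar-bearing fragments can migrate above the mass of the whole chain, and pieces without a tag can turn up in the eluate. Your mass measurement answers that concern, because a single species matching the complete sequence accounts for both ends.

Go ahead with the ordinary preparation.

1. Pool the eluate and dialyze it into assay buffer to remove the imidazole.
2. Measure the polypeptide concentration by your usual method. If you use absorbance at 280 nm, take the extinction coefficient from the complete tagged sequence.
3. Convert to molarity with the calculated 21 kDa. A 50 µM stock contains 1.05 mg of polypeptide per mL.
4. Divide the stock into single-use aliquots and freeze them.

In your records, describe the batch as full-length dehydrin migrating at an apparent 38 kDa, and start the liposome titrations.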